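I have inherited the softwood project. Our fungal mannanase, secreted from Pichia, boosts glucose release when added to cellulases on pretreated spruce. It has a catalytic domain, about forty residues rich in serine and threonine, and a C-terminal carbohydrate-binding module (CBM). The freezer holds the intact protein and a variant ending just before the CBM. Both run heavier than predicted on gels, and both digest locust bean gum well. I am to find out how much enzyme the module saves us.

That Ser/Thr stretch is almost certainly a glycosylated linker, and the variant still carries it. A linker left dangling can make an enzyme worse on biomass than its bare catalytic domain. With only these two proteins, I would credit that handicap to the CBM, perhaps overstating the saving severalfold. The gum results cannot reassure me, since the penalty need not show on soluble substrates.

First, I need a third protein from the same host, with the linker removed too. I will find the last catalytic helix in a structural model and stop a few residues past it, ahead of the Ser/Thr stretch. Cutting tighter could cost stability.

Next I will measure all three melting temperatures and set the hydrolysis well below the lowest. If the new protein is unstable under assay conditions, I will lengthen it. I will also measure activity per mole on isolated mannan and on spruce, but load by moles, because matching activity units would mean adding unequal numbers of molecules.

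Then I will titrate each protein into a constant cellulase background across at least a hundredfold range, with replicates and closely spaced low doses. From each curve I will interpolate D, the dose giving the same glucose release at a fixed time. I want several targets and error estimates, since small yield differences become large dose ratios where curves flatten.

D(bare)/D(intact) gives the net benefit of the CBM with its linker. D(variant)/D(bare) gives the leftover linker's effect. Their product is what the freezer pair alone would tell me. If the linker ratio is near one, my controls agree. If it is clearly higher, I will lead with the net benefit and show both. Neither isolates the CBM perfectly, because a free-ended linker may behave differently from a tethered one.

Reports on linkers conflict, and ours could be neutral or helpful. I will check at our working solids loading, since CBM benefits can shrink in thick slurries.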